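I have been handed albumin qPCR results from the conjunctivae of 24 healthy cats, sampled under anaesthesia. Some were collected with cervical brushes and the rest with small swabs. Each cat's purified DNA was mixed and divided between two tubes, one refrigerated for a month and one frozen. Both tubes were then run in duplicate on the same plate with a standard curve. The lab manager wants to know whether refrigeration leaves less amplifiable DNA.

Seeing brushes and swabs together makes me pause. On healthy cat conjunctiva, a soft flocked swab can deliver several times more DNA than a cervical brush, because scraping is only one contributor alongside contact, retention and release. That would matter if I were choosing a sampler, or if the refrigerated and frozen samples had been collected with different devices.

Here, though, both tubes in every pair came from one purified extract. The device had finished its work before the split, so whatever it recovered is shared equally. It cannot create a starting difference between the tubes, and this question needs no device comparison.

I will do the ordinary paired analysis. I will average the duplicates, subtract frozen Ct from refrigerated Ct for each cat, check that the differences look normal and run a paired t-test. Taking efficiency E from the standard curve, the amount in refrigerated relative to frozen tubes is (1 + E)^(−mean difference). I will send the manager that fraction with its confidence interval and read it as the effect of storage.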